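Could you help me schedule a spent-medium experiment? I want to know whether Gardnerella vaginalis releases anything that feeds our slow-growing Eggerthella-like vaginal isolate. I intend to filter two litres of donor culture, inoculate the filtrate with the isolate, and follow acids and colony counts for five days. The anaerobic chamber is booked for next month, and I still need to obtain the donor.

Most people would start with the type strain, ATCC 14018, but that risks a false negative. Its pyruvate formate-lyase gene contains a premature stop codon, and it supplies no detectable formate, a nutrient your recipient may use.

Request UPII 315-A, which shares the usual Gardnerella ability to secrete formate. Demonstrated function outranks type status, so inspect its genes for the lyase and its activating enzyme, then grow three small anaerobic cultures for 48 hours. Make the two litres only once formate clearly exceeds the level in uninoculated medium. Dense growth alone cannot tell you that.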